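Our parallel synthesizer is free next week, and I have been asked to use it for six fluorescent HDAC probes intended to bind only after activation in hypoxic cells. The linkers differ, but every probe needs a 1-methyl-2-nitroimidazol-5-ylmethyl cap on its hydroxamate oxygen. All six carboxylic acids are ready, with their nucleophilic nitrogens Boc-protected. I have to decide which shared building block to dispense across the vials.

I should dispense the chloromethyl nitroimidazole, after converting each acid to its hydroxamic acid. A shared alkoxyamine stock looks simpler, but this one is unstable, and a chilled rack may not preserve it. Each hydroxamic acid gets NaH in dry DMF at −5 °C for 20 minutes, then chloride (1.0–1.1 equivalents each) and 18 hours at room temperature. The chloride is a potent alkylator and NaH/DMF can run away, so the vials stay small, vented in the hood and unheated. The expected 70–85% may not transfer, so I will pilot each scaffold and verify O-attachment by carbon NMR.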